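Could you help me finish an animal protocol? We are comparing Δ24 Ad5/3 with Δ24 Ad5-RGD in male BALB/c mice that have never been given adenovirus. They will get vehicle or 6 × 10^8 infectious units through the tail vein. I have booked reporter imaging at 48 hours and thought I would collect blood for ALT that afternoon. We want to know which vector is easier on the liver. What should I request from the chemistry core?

Request ALT, AST and LDH at two times for every group, vehicle included. Keep your 48-hour bleed and, above all, add one at about 12 hours.

The early rise tracks capsid-associated killing of Kupffer cells and may vanish before your imaging session. Your later sample looks for injury linked to viral gene expression, which can be serious. Neither clears a vector alone, and early ALT may not separate your two without the other enzymes.

Write down particle doses too, since capsid loads may differ. Look for lethargy, prostration and bluish extremities 10–30 minutes after injection, then follow condition and weight through 72 hours with preset humane endpoints. Image separately, and don't read brightness as toxicity.

At each time, run one-way ANOVA with Dunnett's test against vehicle or Tukey's between vectors. LDH is nonspecific, so confirm Kupffer cell loss by 12-hour flow cytometry if you can.

Your vectors may show only the early rise, but that evidence is thin, comes from females, and isn't consistent across labs. Check by piloting 6, 12, 24, 48 and 72 hours.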